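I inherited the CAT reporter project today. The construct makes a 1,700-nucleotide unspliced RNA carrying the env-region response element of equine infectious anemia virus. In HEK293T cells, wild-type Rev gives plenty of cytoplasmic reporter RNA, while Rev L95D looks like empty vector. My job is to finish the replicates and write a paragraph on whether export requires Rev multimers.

First I need to rebuild L95D with a C-terminal SV40 nuclear localization signal. Plain L95D is defective in nuclear localization as well as self-association, so I would expect background even if this RNA hardly needed multimers. More replicates cannot separate those explanations.

At 1,700 nucleotides with this element, my transcript may well tolerate poor multimerization. The fusion suits that question because its association defect remains severe. E109K is nuclear without help, but its residual self-association could explain any export I saw.

I'll stain for the new protein and check association by proximity ligation. Then I'll run several doses beside wild type and no Rev, including short and long Rev-dependent controls. I want total RNA as well as both fractions, because stranded RNA probably decays and flatters the cytoplasmic-to-nuclear ratio.

A modest shortfall will be ambiguous, as localization only partly recovers. A loss well beyond the short control's would support dependence. Whichever I get, my paragraph will cover this RNA alone, because the requirement tends to grow with length.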